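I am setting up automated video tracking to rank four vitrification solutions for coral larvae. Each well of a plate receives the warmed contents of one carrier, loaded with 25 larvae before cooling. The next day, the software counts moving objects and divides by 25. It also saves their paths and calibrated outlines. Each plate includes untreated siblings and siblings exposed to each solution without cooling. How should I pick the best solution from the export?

Ranking by moving objects could reward the solution that breaks the most larvae. Vitrified larvae can apparently split into pieces with normal shape and swimming, and your tracker would give each piece its own track.

First, retain only forward paths made by bodies shaped like the controls, discarding spinners and ragged objects. Then use the outlines to calculate V = (4/3)πb²c, where b and c are half the major and minor axes of a fitted ellipse. Aim for about 100 swimmers per condition, imaged through a flat liquid surface, and make sure no minimum-size filter hides the small ones.

Compare each solution's volume histogram with the untreated one. A large downward shift that is absent from its uncooled control suggests breakage, even in wells with fewer than 25 tracks.

Rank solutions using both the swimmer percentage and the treated-to-control median volume ratio. Wherever size has dropped, the percentage is only a ceiling on survival. Evidence for splitting covers few species, so inspect the saved images yourself.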